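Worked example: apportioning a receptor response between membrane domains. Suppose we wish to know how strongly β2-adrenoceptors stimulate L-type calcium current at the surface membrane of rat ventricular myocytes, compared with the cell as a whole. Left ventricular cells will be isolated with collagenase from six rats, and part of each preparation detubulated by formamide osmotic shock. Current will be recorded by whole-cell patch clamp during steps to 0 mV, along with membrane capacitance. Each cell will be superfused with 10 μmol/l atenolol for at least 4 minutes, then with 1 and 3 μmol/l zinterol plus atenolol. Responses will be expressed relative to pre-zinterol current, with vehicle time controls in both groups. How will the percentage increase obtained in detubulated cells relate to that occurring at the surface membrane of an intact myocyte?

Detubulation disconnects most transverse tubules from the exterior, so the current that remains flows predominantly through surface channels. Its response to zinterol will represent the intact cell's surface response provided that those channels and their signalling survive the treatment.

Could the osmotic shock itself disable that signalling? If so, a weak response would wrongly be credited to the loss of tubules. To cause this, the treatment would have to leave lasting damage to receptors, adenylyl cyclase, protein kinase A or channel regulation in cells that are still healthy enough to record. However, formamide is applied briefly and washed out before recording, and it acts mechanically: the sudden swelling on washout breaks the narrow tubule necks, which then reseal. Cells that recover remain rod-shaped and excitable, and their calcium current still responds to β-adrenergic stimulation. There is little reason to expect the surface pathway to be disabled.

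The design handles the ordinary sources of error. Atenolol suppresses β1 activity, each cell supplies its own baseline, and vehicle controls measure rundown in both groups. The fall in capacitance, typically around 30%, confirms detubulation. A few tubules may stay connected, which will only move the estimate modestly towards the whole-cell value.

We can therefore compare the two groups at each zinterol concentration after correcting for rundown. Suppose, for illustration, that current rises by 40% in intact cells and by 10% in detubulated cells. Stimulation is then weaker at the surface, and the tubules must account for most of the response. Equal percentages would indicate similar stimulation in the two domains, even though the absolute current is smaller after detubulation.

The percentage increase in detubulated cells will be approximately that occurring at the surface membrane of an intact myocyte, and can be compared directly with the whole-cell increase.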